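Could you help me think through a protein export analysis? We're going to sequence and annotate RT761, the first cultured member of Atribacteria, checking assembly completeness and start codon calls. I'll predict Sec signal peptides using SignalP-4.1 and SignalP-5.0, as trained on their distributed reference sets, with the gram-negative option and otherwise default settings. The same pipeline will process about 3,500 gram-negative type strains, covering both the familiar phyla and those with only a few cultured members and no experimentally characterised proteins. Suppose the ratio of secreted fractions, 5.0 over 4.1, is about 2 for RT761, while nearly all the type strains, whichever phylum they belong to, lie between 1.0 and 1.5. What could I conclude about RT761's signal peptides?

The size of the discrepancy is the place to begin. In a genome of roughly 2,500 proteins, version 4.1 might call 150 secreted and version 5.0 would then call 300. A ratio of 1.5 would give only 225, so about 75 extra calls need explaining. Even with a denominator half that size, a few borderline proteins could not close the gap.

Neither program is likely to have been trained on Atribacteria, and the two might simply diverge on any unfamiliar lineage. That effect would have to push the ratio to 2. However, the comparison includes other phyla with no characterised proteins, and these also lie between 1.0 and 1.5. Unfamiliarity alone is therefore an inadequate explanation.

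Wrong start codons could clip or extend signal peptides. Yet if roughly 5% of starts remained wrong after checking, about 15 of the 300 proteins would be affected, and both programs would receive the same faulty sequences. That falls well short of 75.

Version 5.0 also recognises lipoprotein signal peptides as a separate class, so pooling classes could raise its count. Version 4.1 already calls many lipoproteins as secreted, and the same counting applies to every strain, so the ordinary contribution is built into the comparison range. An exceptional contribution in RT761 would itself be a feature of its export signals, readily seen in the class labels.

The reasonable conclusion is that RT761's predicted Sec signal peptides are atypical among gram-negative bacteria, with many having features that 5.0 accepts and 4.1 rejects. The ratio does not identify those features, establish which program is right, or demonstrate different export machinery. Comparing the proteins called only by 5.0 with those called by both, for class, N-terminal charge, hydrophobic core and cleavage motif, would show where the difference lies.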